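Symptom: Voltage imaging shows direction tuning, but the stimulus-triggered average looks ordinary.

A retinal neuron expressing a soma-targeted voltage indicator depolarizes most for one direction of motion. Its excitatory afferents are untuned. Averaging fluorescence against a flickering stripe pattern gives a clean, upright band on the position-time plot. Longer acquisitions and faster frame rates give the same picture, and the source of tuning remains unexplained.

Possible cause: Somatic fluorescence pools inputs just as an electrode does. Afferents with matching kinetics but different field sizes, orientations or surrounds can generate nearly as much tuning as staggered kinetics while leaving the band upright.

Remedy: Switch to dendritic glutamate imaging, with regions small enough to isolate terminals. Repeat the flicker at several angles. Extract each terminal's time course, half-maximum width, long axis and flanks, and test for trends along the preferred axis.

Check: This explanation comes from simulations, so confirm that removing a trend from the summed fits reduces tuning.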